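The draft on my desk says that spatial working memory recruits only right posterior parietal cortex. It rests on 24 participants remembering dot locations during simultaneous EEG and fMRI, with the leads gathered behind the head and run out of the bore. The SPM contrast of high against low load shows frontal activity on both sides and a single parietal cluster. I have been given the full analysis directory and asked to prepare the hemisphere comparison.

The word "only" assumes that left parietal cortex had a chance to show an effect. I should establish that before calculating anything else. EEG equipment can produce a local dark patch, probably through the leads, and SPM may mistake it for space outside the brain. Its default rule drops any voxel that fails to exceed 80% of global mean intensity in even one volume. Since the group mask is the intersection of everyone's masks, a single participant could account for the blank. Neither a gentler significance threshold nor averages from the current contrasts would bring it back.

So I start by opening every first-level mask and the group mask on the anatomical image, and tabulating the included fraction of both parietal regions. Beside each mask I put that person's mean functional image. Do the holes coincide with dim cortex along the route of the leads? With full coverage and normal intensity, I can skip the repair.

Where discarded cortex is dim but has signal, I take each person's mean of the normalised, smoothed volumes, M, and average across people to get G. Their correction map is G / M, with a safeguard wherever M approaches zero. I multiply all their smoothed volumes by it, fit the individual and group models afresh, and measure coverage again. Darkening present in everybody is also present in G and will survive. If it leaves holes, I can use an explicit brain mask with a reduced intensity threshold.

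The rescaling is not well validated, nor known to beat changing the mask. I will check it by regressing the load effect on each person's regional 1 − M / G. An association would warn that the artefact still matters, though finding none would not prove the data clean.

Finally, brighter voxels are no less noisy relative to their signal. I will compare temporal signal-to-noise across hemispheres, then test the load effect between homologous regions with equal coverage. If the left cannot be salvaged, the draft must call it not assessable.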